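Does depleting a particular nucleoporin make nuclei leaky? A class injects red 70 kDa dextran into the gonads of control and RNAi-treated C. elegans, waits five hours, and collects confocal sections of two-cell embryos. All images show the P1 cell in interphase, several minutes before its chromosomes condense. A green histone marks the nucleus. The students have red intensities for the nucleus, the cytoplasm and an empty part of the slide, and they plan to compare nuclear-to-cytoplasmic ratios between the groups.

**1. How does red signal come to be inside or outside the nucleus?**

Dextran injected into the gonad is packaged into oocytes and inherited by the embryo's cytoplasm. A healthy nuclear envelope largely excludes a 70 kDa dextran, so the nucleus appears dark against its surroundings. If the pores or membranes are defective, dextran diffuses inward and the contrast fades. Overall brightness also depends on how much was injected, which is why nuclear intensity is divided by cytoplasmic intensity from the same cell.

**2. Is there a reason to replace dextran in this experiment?**

No. Dextran becomes misleading when it serves as a passive baseline in the spindle region after nuclear envelope breakdown. It accumulates there, with similar timing across sizes, so dividing a protein's signal by it can hide true enrichment. For that measurement, one would start with polyethylene glycol. The class, however, imaged interphase nuclei well before breakdown. There is no spindle region in these cells, and dextran is doing its standard job of testing a barrier.

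**3. How should the students calculate and interpret the result?**

First, select cells at a comparable time after the previous division, and discard saturated images. Second, use the histone channel to find the central section of each nucleus. Third, measure mean red intensity well inside the nuclear edge, taking particular care if depletion has made the nuclei small. Fourth, measure nearby cytoplasm in the same section. Fifth, subtract the empty-slide background and calculate:

R = (nucleus − background)/(cytoplasm − background).

Finally, compare R between groups, using one value per embryo and embryos from several mothers. Controls should give low values, although stray light keeps them above zero. A shift toward one in depleted embryos indicates a weakened permeability barrier. The planned comparison needs no further tracer correction.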